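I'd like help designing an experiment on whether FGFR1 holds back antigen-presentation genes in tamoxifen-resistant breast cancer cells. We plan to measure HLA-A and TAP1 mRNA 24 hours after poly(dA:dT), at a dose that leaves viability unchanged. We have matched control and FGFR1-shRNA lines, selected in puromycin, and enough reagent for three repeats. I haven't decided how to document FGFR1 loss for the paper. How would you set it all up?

People often worry that dying cells will distort such measurements, but your dose doesn't affect viability.

The choice you've left open matters because you are applying two interventions, and the second might interfere with the first. When that happens, a check made beforehand certifies a difference that may be gone by the readout. Here the hairpin comes first and the DNA second. If FGFR1 comes back, HLA-A and TAP1 could look similar in both lines, and you would overlook a real restraint.

Transfected poly(dA:dT) can in fact bring silenced FGFR1 mRNA partly or completely back within 24 hours. It can do so with no change in control-shRNA cells, so testing those alone is no safeguard. The mechanism is unknown, and the evidence is confined to mRNA with one hairpin, so your line may or may not do it.

In each repeat, give both lines mock treatment and poly(dA:dT), and measure FGFR1, HLA-A, TAP1 and a stable reference in the same harvested RNA. Take ΔCq as target minus reference. Then report the FGFR1 fraction remaining, 2^−(ΔCq_knockdown − ΔCq_control), once for mock and once for stimulated cells. If the stimulated value nears 1, don't interpret a negative result. Follow FGFR1 mRNA and protein across times and doses to find a window where depletion lasts, and confirm the answer with a knockout or an acute inhibitor.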